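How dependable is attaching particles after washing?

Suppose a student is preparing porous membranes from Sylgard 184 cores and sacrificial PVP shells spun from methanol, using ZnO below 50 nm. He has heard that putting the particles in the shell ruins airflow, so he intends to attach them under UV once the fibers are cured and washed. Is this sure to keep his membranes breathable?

Yes, for most mats, since these are the very materials for which the remedy works. Shells containing 5–16 wt% ZnO produce ordinary-looking fibers that end up virtually impermeable after curing, UV and washing, with much of the oxide lost. Later attachment holds more oxide and generally has little effect on airflow, although partial fusion persists.

The procedure begins with particle-free fibers, collected at 100 °C and kept there for an additional 24 hours. After three 5 mL ethanol washes, a 6 cm mat is bathed in 9.1 mL of 0.108–0.35 mg/mL ZnO in isopropanol and given two hours of 365 nm light at 5 mW/cm².

An individual mat can still fall short. Plain mats differ considerably, and the strongest bath makes airflow more variable while leaving under half the plain tensile strength. That bath suits dye degradation, whereas the weakest suffices to kill bacteria under UV.

The student should proceed, selecting his fully washed membranes by airflow against several untreated controls before he assays activity.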